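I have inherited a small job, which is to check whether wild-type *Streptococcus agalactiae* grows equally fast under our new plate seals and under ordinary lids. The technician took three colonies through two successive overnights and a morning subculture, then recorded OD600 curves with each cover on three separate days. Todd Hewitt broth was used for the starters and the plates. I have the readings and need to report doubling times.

Every culture here was in Todd Hewitt, from the first starter to the final well. That matters because serial overnights of this species would otherwise make me pause. In chemically defined medium, one to three of them can enrich mutants of FabT, the fatty acid synthesis repressor, so a supposedly acclimated inoculum may be genetically different. For an assay in that medium, I would preculture in Todd Hewitt, wash, transfer as late as possible and sequence *fabT* in the measured populations.

These cells never met defined medium, and the selection has not been seen in Todd Hewitt. I have no reason to repeat the work or order sequencing.

I will analyze the curves in the ordinary way. After subtracting the broth blank for each cover, I will fit the linear stretch of ln(OD) against time and divide ln(2) by the slope. I will average technical wells, pair the seal and lid values from each starter, and report the difference with a confidence interval that allows for the day of the run.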